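What could be more neutral than a nature film? A psychologist trying to induce detachment would happily show one to the control group. But people watching alone in a dim room become somewhat detached too, perhaps through passive immersion, and the induction looks feeble by comparison. Whenever the comparison group gets a mild dose of the outcome, the difference you measure comes up short.

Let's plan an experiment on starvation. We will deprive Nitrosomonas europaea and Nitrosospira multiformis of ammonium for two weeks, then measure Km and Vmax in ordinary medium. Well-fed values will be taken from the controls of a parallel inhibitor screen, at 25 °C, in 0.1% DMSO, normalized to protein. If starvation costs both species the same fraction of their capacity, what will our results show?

Ask who is watching the film. It's the well-fed cells, sitting in a solvent that the starved cells never meet. If it slows them, we will underestimate the cost of starvation, and the more solvent-sensitive species will look the better survivor.

Psychology can't tell you which species that is. You have to know that 0.1% DMSO can bring down both apparent Km and Vmax by a tenth to a third, with growth unchanged, and that N. multiformis seems to suffer more. So it may falsely appear hardier. The effect is unexplained and inconsistent between laboratories, so test for it.

The psychologist must find volunteers something else to do, whereas we can just leave the solvent out. For each species, measure four independent fed cultures with and without DMSO, all the way to saturation. Compare both constants, and calculate starvation losses from the solvent-free curves.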